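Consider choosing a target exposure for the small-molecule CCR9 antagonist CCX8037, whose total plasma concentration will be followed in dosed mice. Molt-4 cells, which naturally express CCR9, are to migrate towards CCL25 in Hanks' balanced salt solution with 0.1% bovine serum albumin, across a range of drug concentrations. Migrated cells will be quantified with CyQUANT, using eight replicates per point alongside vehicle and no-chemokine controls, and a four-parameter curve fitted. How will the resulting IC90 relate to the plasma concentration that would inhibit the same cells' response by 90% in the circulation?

Your two concentrations are comparable only if the same fraction of drug reaches CCR9 in each setting. In the well, the compound can stay free, bind albumin or stick to plastic, and only the free portion drives inhibition. Your 0.1% BSA is about 15 µM albumin. Mouse plasma contains roughly 30 times as much, along with alpha-1-acid glycoprotein and lipoproteins. A total plasma measurement extracts and counts the bound drug too, although the cells respond to what is free.

Binding would have to be weak for this difference to be negligible, and small-molecule chemokine receptor antagonists are commonly lipophilic and substantially bound. As a rough illustration assuming similar albumin affinities, a compound that is 90% bound in plasma would be about 77% free in your buffer, giving an eightfold shift. Even 67% binding would give about a threefold shift. Albumin is in large excess over a potent drug, so you cannot count on saturating it. Your vehicle and no-chemokine controls would reveal none of this.

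Loss to plastic works in the opposite direction, making the nominal IC90 too high. However, it would have to remove most of the compound to offset a several-fold plasma shift, and the BSA helps limit that loss.

Expect your buffer IC90 to underestimate the total plasma concentration needed, probably by several-fold and possibly by more. Dosing to that value would give less than 90% inhibition. The exact factor needs measuring, so repeat the curve in as close to 100% mouse serum or plasma as practical, checking the CCL25 response in that medium, and keep trough exposure above the resulting IC90. Alternatively, measure both unbound fractions by equilibrium dialysis and multiply your buffer IC90 by the free fraction in buffer divided by the free fraction in mouse plasma.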